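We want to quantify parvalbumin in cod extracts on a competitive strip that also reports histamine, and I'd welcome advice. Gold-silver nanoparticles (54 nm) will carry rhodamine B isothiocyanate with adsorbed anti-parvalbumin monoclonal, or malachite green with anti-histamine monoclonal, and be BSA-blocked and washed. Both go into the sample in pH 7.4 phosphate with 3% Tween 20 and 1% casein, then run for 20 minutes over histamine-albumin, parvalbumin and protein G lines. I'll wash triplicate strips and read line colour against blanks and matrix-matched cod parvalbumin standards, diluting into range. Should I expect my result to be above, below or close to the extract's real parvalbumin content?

Because you are reading colour, any particle caught on the parvalbumin line counts, whichever dye it carries. If anti-histamine particles stuck there, the darker line would make you underestimate parvalbumin. However, those antibodies have no particular reason to recognise it, and BSA blocking, casein, 3% Tween and washing all discourage nonspecific capture. To bias your result, sticking would also have to be appreciable and differ between samples and standards, which contain the same particles. That seems unlikely, and one strip run with only anti-histamine particles would confirm it.

Antibody recognition of parvalbumin can also vary with fish species and calcium binding. Your standards are cod parvalbumin in a matched matrix and the same running buffer, so these effects should largely cancel, as should any loss of adsorbed antibody to the detergent. Just make sure that any native parvalbumin in the standards' matrix is removed or accounted for, since cod muscle is rich in it.

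You should expect a result close to the extract's real content, within the modest precision of a strip and with no consistent bias in either direction. More parvalbumin gives a paler line, so dilute to the steep middle of the curve and multiply back by the dilution factor.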